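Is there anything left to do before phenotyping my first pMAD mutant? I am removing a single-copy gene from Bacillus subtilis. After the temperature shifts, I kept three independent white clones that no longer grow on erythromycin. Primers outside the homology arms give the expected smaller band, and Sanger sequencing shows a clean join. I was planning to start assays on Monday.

Run a PCR with both primers inside the sequence you removed, and require it to be negative before you begin. During construction, a clone can gain a copy of the target at another locus, even though the parent had just one. Your sequencing sees only the original site, and your plates report only vector markers. An expressed copy could make the mutant look misleadingly like wild type.

1. Colony-purify all three candidates and prepare DNA.
2. Choose internal primers that avoid the homology arms, any coding ends you kept and regions shared with paralogs.
3. Include the parent, which must give a band, and water, which must not.
4. Amplify an unrelated locus from each candidate to prove its DNA works.
5. Confirm separately by PCR that the vector backbone is gone.

If the internal band appears, restreak and test fresh DNA, because mixed cultures and contamination also produce it. Throw out any clone that stays positive.

Displaced copies have only been briefly described, with no rate or proof of expression. Your clones may well be fine, and an afternoon's work will tell you.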